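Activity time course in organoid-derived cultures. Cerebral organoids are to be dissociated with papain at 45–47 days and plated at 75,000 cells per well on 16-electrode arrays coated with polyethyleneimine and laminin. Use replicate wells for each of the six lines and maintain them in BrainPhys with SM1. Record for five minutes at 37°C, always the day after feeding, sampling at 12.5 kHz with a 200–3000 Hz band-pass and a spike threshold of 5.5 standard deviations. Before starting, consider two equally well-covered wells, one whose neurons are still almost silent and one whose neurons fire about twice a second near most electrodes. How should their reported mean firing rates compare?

My first thought is that a threshold scaled to each electrode's noise might find events even in a silent well. For roughly Gaussian noise in this band, though, I estimate only about 0.001 crossings per second at 5.5 standard deviations, or less than one per electrode per recording. Closing a 2 Hz gap would take around a thousand times more. Electrical interference isn't Gaussian, but it would have to be persistent and would usually show itself as simultaneous, oddly shaped events across channels.

Could firing raise the threshold enough to hide itself? Two spikes a second, each lasting a millisecond or two, occupy under half a percent of the trace. I'd expect the threshold to shift by only a few percent for ordinary spike sizes.

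I also remember that this kind of detection grew up on rodent primary cultures, and relies on well-attached neurons producing spikes well above the noise. Young human neurons often give smaller spikes, so some will be missed. But these cells are dissociated directly onto adhesive-coated electrodes, with equal coverage, and nearly every spike would have to be lost to erase the contrast. Partial undercounting is much likelier.

So I expect the active well to report a clearly higher mean firing rate, roughly 1–2 Hz averaged over all 16 electrodes, or more where electrodes pick up several neurons. The almost silent well should read near zero, probably hundredths of a hertz or less. The planned settings should distinguish them comfortably.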